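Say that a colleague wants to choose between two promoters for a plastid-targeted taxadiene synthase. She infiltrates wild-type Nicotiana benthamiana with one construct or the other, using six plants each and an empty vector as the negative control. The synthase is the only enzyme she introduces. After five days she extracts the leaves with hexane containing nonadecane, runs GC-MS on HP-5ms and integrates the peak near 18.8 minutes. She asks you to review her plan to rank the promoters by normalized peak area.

She should integrate the peak and rank the promoters as planned.

Ordinary integration becomes misleading in these leaves when HMG-CoA reductase (HMGR), particularly its truncated form, is overexpressed to increase precursor supply. That treatment raises a host compound that elutes almost with taxadiene on HP-5ms and shares several of its ions, so the combined area overstates the product. None of her plants receives either form of HMGR. With transient expression of the synthase alone, the peak gives a spectrum matching taxadiene, and its area is an appropriate measure.

Her routine can therefore run as follows.

1. Infiltrate both constructs at the same culture density into leaves of comparable age, so that the promoter is the only intended difference.
2. Harvest on day five, weigh the tissue and extract it with hexane containing the same amount of nonadecane for every sample.
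3. Inject 1 μl splitless onto HP-5ms (30 m × 250 μm × 0.25 μm), with helium flowing at 1.0 ml/min.
4. Hold the oven at 80 °C for 2 minutes, ramp at 10 °C/min to 200 °C and hold for 10 minutes, scanning m/z 30–300.
5. Integrate taxadiene and nonadecane with the same settings in every run.
6. Divide the taxadiene area by the nonadecane area, and then by the tissue mass. This corrects for differences in injection and in the amount of leaf extracted.
7. Compare the two groups, treating each plant as one biological replicate, and report the difference with its confidence interval.

These normalized areas are enough for a ranking, since the same compound is measured in both groups. Her design needs no additional treatments or changes to the chromatography, and she should take forward the promoter that gives more taxadiene per gram of leaf.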